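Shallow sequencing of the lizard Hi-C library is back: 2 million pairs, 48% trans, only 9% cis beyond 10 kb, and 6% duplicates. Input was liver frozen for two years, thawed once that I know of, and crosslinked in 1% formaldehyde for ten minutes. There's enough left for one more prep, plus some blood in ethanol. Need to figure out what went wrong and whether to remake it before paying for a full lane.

I'd remake it, using the blood. Only 9% long-range cis is poor (I'd want at least 20 to 25%), and 6% duplicates this early implies only about 16 million unique molecules, unless they are mostly optical.

The likeliest cause is damaged nuclei and degraded chromatin in the thawed liver, giving both short fragments and random ligation. Next come weak crosslinking and poor digestion or ligation. Check the orientations of your short cis pairs with pairtools stats: mostly inward pairs under 1 kb indicate unligated fragments. Run liver DNA on a gel too, where a low smear confirms degradation. If you mapped to a fragmented draft, first recalculate on contigs over 1 Mb, since short contigs inflate trans.

Lizard red cells are nucleated, and ethanol-preserved blood often works if it was kept cold. Wash out the ethanol with PBS, check for intact nuclei, and fix one to two million cells in fresh 2% formaldehyde for 10 to 20 minutes. If the nuclei look poor, grind the remaining liver under liquid nitrogen and put the frozen powder straight into fixative.

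Keep aliquots before digestion, after digestion and after ligation to confirm the size shifts, then sequence another 2 million pairs before buying the lane.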